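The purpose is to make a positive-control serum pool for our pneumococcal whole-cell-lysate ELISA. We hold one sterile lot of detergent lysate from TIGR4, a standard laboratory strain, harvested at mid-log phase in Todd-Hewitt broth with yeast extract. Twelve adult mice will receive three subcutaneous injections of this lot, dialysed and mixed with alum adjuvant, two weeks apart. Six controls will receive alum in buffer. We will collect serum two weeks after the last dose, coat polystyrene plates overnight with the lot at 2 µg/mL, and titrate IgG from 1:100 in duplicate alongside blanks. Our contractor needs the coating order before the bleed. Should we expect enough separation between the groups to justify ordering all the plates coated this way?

Three doses of bacterial lysate in alum should provoke plenty of IgG. The mixture contains many foreign proteins that recruit T-cell help, and a bleed two weeks after the second boost is well timed. Could the controls read high too? Mice have natural antibodies to phosphocholine, which is present in pneumococcal teichoic acids, but these are largely IgM. Any IgG background at 1:100 should fade with dilution long before the boosted response does.

Would broth components account for some of the signal? Only the immunised mice encounter them, and the same lot goes on the plates, so it is possible. But harvesting cells leaves most of the medium behind, and what remains is largely small peptides and nutrients that immunise and coat poorly. Bacterial proteins should dominate, and the pool only has to react dependably in this ELISA.

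The injected material is dialysed, whereas the coating material may not be. Could detergent keep protein off the polystyrene? It can when concentrated, so dilution matters. I do not have the stock figures, but a lysate at, say, 2 mg/mL would be diluted a thousandfold, taking 0.1 to 1 percent detergent down to 0.0001 to 0.001 percent. At those levels I would expect at worst a partial loss of binding. A 100 microlitre well receives 200 nanograms of protein, and strong serum needs only a fraction of that to adhere. Dialysis retains the proteins, so the mice and the plates still see essentially the same antigens.

Could uneven responses spoil the pool? With twelve mice contributing equally, even two complete failures would lower its antibody concentration by only a sixth, much less than one twofold dilution step. That is trivial beside the gap I expect from repeated immunisation.

I am confident of wide separation, probably a hundredfold or more in titre, between the immunised and alum-only groups. Go ahead and order all the plates coated at 2 µg/mL as planned.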